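I would have blamed the drug. According to my reading, a greasy inhibitor can barely slow a transporter set in short, saturated lipids, yet work at a modest dose in a more natural mixture. Possibly it has trouble getting into the first bilayer, through which it must reach its pocket.

I might also have misread a short peptide list from acid-treated *Staphylococcus aureus* as a limited set of proteins. Bead-beating reveals many more, possibly because acid leaves the wall partly intact. Both results seem to describe the target, but may really describe its wrapping.

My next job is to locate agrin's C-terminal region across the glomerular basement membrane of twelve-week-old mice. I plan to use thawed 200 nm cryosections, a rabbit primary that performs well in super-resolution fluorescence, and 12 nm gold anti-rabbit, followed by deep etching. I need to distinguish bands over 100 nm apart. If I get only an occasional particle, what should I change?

My target is wrapped as well, with cross-linked matrix in place of bilayer or wall. The fluorescence tells me that ordinary antibodies get in, so the probable casualty is the larger gold conjugate. Gold secondaries can label agrin very sparsely under just these conditions, and I could wrongly write off the epitope as rare.

I can neither swap the matrix nor smash it. The known aid is an unconjugated bridge, although whether it works through access or amplification is unsettled. I can afford the extra 10–15 nm, so I'll order for three layers now.

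After blocking in 2% IgG-free BSA and applying the primary overnight, I'll try goat anti-rabbit for two to three hours at my fluorescent secondary's concentration. Gold anti-goat will follow at 1:15 for two hours, with washes between layers. I'll titrate the bridge by counting particles per length of membrane against no-primary and no-bridge sections.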